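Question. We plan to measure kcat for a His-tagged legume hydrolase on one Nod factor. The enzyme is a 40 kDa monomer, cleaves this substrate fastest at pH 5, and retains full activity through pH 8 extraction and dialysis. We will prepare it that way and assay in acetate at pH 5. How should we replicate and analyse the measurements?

Model answer. A customary protocol can understate performance, as when one buffer makes a leaf-softening enzyme with a different preferred acidity look feeble. Indeed, a plant chitinase can seem inert on Nod factors under this routine, yet cleave them fresh at pH 7 after pH 7.5 extraction, immediate glycerol addition and neutralisation.

Such errors require a gap between the conditions supplied and those the protein needs. Here there is none, because the enzyme survives purification and is assayed at its optimum for this very substrate.

Make three independent purifications as planned. Vary substrate concentration, keep conversion below 25%, and fit v = Vmax[S]/(Km + [S]) for each. Divide Vmax by enzyme concentration, and report the mean and standard deviation.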